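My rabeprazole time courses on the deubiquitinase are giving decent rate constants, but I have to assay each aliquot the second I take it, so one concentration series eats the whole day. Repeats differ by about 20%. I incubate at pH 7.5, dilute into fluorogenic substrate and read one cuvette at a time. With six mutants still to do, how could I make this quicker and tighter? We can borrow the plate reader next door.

Borrow the plate reader and follow inactivation continuously, with enzyme, rabeprazole and substrate in the same well. Each well gives a whole time course, so a concentration series takes about an hour.

Some of your scatter probably comes from rabeprazole itself, which converts to its reactive form and decomposes even at pH 7.5. Variable reductant carryover is the next suspect.

1. Desalt all the enzymes into the same reductant-free buffer, since DTT consumes the activated drug and may reverse inhibition. Keep rabeprazole in single-use DMSO aliquots.
2. Use a black low-binding plate with 0.01% Tween 20, constant DMSO at 1% or less, and a fixed temperature. Avoid BSA, which has a free thiol.
3. Find an enzyme concentration that keeps the drug-free trace linear and consumes under 10% of the substrate. Keep substrate well below Km so that differences in substrate protection do not distort the mutant comparison.
4. Set up seven twofold drug dilutions plus vehicle in triplicate, with enzyme-free wells to check background. Wild type and two mutants fit comfortably on a 96-well plate, so three plates cover everything.
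5. Add drug to the substrate mixture at a fixed interval before starting, then add enzyme with a multichannel pipette. Read every 30 seconds for 30 to 60 minutes.
6. Fit each trace to an exponential approach to a plateau, and plot the observed rate constant against concentration. Report the initial slope relative to wild type on the same plate. It is an apparent constant, because only some of the drug is activated.

Try wild type first against your cuvette result, comparing freshly diluted drug with drug left in buffer for an hour. A difference tells you that solution age needs tight control.

If the traces show a pronounced lag or the controls will not stay linear, keep your preincubation method but stagger the starts in a plate, then dilute everything into substrate together and read initial rates.

You may also be able to stop aliquots in 5 mM DTT and read them together later. Without acid activation, prazoles can form cysteine adducts that resist reduction, so DTT may halt inactivation without restoring activity. Your enzyme could still form a reversible disulfide, so first check for each variant that a half-inactivated, quenched sample keeps its pre-quench activity, relative to matched vehicle controls, over your longest wait. If activity changes, use staggered starts.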